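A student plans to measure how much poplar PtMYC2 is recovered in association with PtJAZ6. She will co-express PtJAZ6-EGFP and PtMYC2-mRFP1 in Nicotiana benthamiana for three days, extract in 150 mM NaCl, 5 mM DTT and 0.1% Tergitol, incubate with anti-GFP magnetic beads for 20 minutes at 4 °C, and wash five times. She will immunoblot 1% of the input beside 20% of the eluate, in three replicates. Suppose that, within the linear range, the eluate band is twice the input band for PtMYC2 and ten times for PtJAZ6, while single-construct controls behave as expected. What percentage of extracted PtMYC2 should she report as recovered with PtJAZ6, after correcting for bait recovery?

The eluate lane represents twenty times as large a share of its sample as the input lane does. PtMYC2 recovery is therefore 2/20, or 10%, and PtJAZ6 recovery is 10/20, or 50%. Each ratio compares a protein with itself, so differences in antibody affinity and transfer between the two proteins cancel, provided each input and eluate pair shares a blot and exposure.

One concern is that the tags, rather than the poplar proteins, hold the pair together. Single-construct controls exclude PtMYC2 sticking to the beads, but do not fully test this. However, EGFP and mRFP1 come from different organisms, mRFP1 was engineered to be monomeric, and EGFP's weak self-association would not recruit it. Tag binding would have to retain a tenth of the prey through five washes to explain the result, which is unlikely, especially as JAZ proteins are established MYC partners. Free EGFP co-expressed with the prey would check this directly.

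The bait correction also assumes that free and partner-bound PtJAZ6 are captured equally well. That is reasonable for capture through a separate GFP domain. It does not restore PtMYC2 that dissociates during washing, so the figure could understate the association in the extract. This loss does not invalidate a number described as recovery.

She should report about 20% of extracted PtMYC2 as recovered with PtJAZ6 after correction (10% divided by 0.50), alongside the uncorrected 10% and the 50% bait recovery. This describes co-recovery under her conditions, rather than the fraction bound in living cells.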